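When a mouse develops skin disease after a gene is deleted with OX40-Cre, it is tempting to blame T cells, since those are what this genetic tool is known to target. But it also deletes genes in healthy epidermis and hair follicles, so the disease may begin in the skin itself.

A similar trap awaits anyone who takes a mouse antibody panel to the rat. The surface protein CD4 is absent from mouse B cells, yet most B cells in the marginal zone of rat spleen carry it. Counting CD4-positive lymphocytes as T cells then inflates the total.

Each label earned its reputation in one setting and marks something extra in another.

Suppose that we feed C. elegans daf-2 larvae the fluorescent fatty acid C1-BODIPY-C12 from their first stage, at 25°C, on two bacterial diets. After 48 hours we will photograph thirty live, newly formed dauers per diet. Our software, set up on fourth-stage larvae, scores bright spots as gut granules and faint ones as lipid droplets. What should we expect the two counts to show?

Here too, a rule of recognition is leaving the setting that justified it, and anything else that satisfies the rule will be counted under the old name. Brightness is the counterpart of CD4, and the dormant dauer stage is the unfamiliar species. Expect too many granules and too few droplets, with any dietary effect on fat storage liable to be credited to the wrong organelle.

The analogy only raises the suspicion. The particular fact is that, in newly formed daf-2 dauers, the bright structures are predominantly lipid droplets, probably because larvae stockpile fat beforehand. Keep those objects in the droplet analysis. To test the assignment, image daf-2 worms that also carry glo-4, a mutation that removes gut granules, matching stage, dye and settings. If the pattern persists, granules contribute little. If it vanishes, measure droplets by fixed staining.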